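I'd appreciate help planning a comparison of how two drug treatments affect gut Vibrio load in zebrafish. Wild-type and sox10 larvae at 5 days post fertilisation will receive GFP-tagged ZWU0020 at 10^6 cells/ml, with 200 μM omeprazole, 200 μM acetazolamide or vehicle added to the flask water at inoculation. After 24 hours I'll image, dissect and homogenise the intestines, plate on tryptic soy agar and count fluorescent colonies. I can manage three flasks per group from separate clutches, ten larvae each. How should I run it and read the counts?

Your bacteria meet the drugs in the water first, so altered growth or swimming could change how many reach the gut. That could be appreciable at 200 μM, but it is still part of each treatment's effect on load. It would only undermine a claim that host pH was responsible. Plating flask water at 24 hours will help show whether exposure differed.

Next, luminal bacteria can be expelled during handling or spilled at dissection. Rinsing consistently, keeping imaging brief and discarding torn guts should keep those losses small beside severalfold differences. Drug carried onto the plates is negligible, since a gut of nanolitres homogenised in 500 μl is diluted many thousandfold.

Your design will work. Split each clutch across all six groups, match the solvent, and interleave dissections. Homogenise guts individually, plate serial dilutions promptly, and convert fluorescent colonies to CFU per gut, recording blanks as below detection. Average log10 counts within each flask, giving three replicates per group, then compare each drug with vehicle within genotype, blocking by clutch. Use the drug-by-genotype interaction to ask whether sox10 larvae respond differently. Report fold changes with intervals as each treatment's net effect on viable gut Vibrio.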